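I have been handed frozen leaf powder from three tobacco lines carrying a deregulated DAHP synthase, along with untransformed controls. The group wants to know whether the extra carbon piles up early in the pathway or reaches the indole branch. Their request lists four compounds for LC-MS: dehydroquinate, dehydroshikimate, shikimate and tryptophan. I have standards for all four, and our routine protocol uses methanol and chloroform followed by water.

I will split the phases with plain water, as we normally do, because that suits all four compounds.

The genotype did make me pause. Deregulated DAHP synthase can raise arogenate enormously, and about half of that becomes phenylalanine in an unbuffered extraction. Measuring either of those compounds would call for a pH 10 phase separation, an alkaline final extract and chromatography that resolves the pair. Prephenate is sensitive to acid too. However, none of these is on the request, and their breakdown produces none of my targets. Shikimate and tryptophan can be measured with either extraction, while water is the right choice for dehydroquinate and dehydroshikimate.

My bench plan is therefore the usual one.

1. I will weigh 30–40 mg of each powder, keeping it frozen, and record the mass.
2. I will extract it for an hour on ice in 400 µL of 2:1 methanol:chloroform containing 25 µM norvaline.
3. I will centrifuge at 20,000 × g for 5 minutes at 4 °C.
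4. For every 175 µL of supernatant, I will add 75 µL of chloroform and 135 µL of cold water, vortex for 5 minutes and spin again.
5. I will freeze-dry up to 250 µL of the upper phase and dissolve the residue in 100 µL of 80% methanol.
6. I will run zwitterionic HILIC with an acetonitrile/water gradient containing 5 mM ammonium acetate and 0.2% acetic acid.
7. I will identify each compound by mass and retention time, quantify it against its standard curve, and allow for norvaline recovery, aliquot volumes and fresh weight.

I can then compare each line directly with the controls. There is no need for labelled arogenate or a second extraction to answer this question.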